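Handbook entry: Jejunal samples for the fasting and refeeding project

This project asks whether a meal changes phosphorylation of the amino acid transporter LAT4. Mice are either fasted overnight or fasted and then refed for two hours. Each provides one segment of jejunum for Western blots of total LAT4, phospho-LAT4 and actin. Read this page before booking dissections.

Do not scrape the mucosa. Although quicker, it can leave LAT4 too degraded to blot, probably by exposing ruptured cells to digestive proteases.

1. Work at 0–4°C in calcium- and magnesium-free PBS. Add protease and phosphatase inhibitors at collection, chelation and lysis to protect the protein and its phosphates.
2. Open the gut, wipe off mucus gently and cut 1–2 cm pieces. Shake for 10 seconds in each of three 20 mL washes to remove luminal enzymes.
3. Rotate for 30 minutes in PBS with 2 mM EDTA to loosen the epithelium intact. Discard the liquid.
4. Release villi into fresh PBS with five gentle inversions, then again with 15 vigorous ones. Inspect both fractions, because release varies.
5. Pellet at about 400 × g for five minutes, then wash at lower speed to remove debris.
6. Only now sonicate, twice for five seconds, in 200 µL of 200 mM mannitol, 80 mM HEPES and 41 mM KOH, pH 7.5.
7. Clear at 2,000 × g for 15 minutes, then collect membranes at 100,000 × g for one hour.

Losses from scraping have not been quantified, so confirm full-length LAT4 in spare tissue first.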